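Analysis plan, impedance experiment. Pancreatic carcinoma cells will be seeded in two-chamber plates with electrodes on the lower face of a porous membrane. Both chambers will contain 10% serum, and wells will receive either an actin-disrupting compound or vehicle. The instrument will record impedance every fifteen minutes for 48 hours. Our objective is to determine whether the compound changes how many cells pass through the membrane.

The electrodes sense only attached cells. Cells that cross and then drop off go unrecorded, so a compound that loosens anchoring could increase crossing without raising the trace. At the endpoint we will therefore count underside cells (U) by microscopy, along with cells on the chamber floor and viable cells in the lower medium (D). Mean field counts will be multiplied by surface area divided by field area. We will report U and D separately and compare groups on U + D, checking division and viability before attributing any difference to crossing.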